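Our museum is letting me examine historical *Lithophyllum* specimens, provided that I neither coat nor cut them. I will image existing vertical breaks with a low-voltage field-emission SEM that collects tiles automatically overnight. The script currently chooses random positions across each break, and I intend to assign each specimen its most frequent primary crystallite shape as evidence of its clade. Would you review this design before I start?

The change that matters most is to choose the tile positions by tissue. Random tiles will fall mainly in the perithallus, whose primary crystallites often appear as irregular granules. A majority vote could therefore call a rhomboid-bearing specimen granular, however many tiles you collect.

Make an overview map first and outline the hypothallus, where plates are clearest. Use the layer that met the substrate, or prostrate cells that have overgrown a conceptacle roof. Have the script image the junctions between filaments within those outlines. Keep tiles showing the outermost wall face-on, and reject those showing only plate edges, radial rods or lumen lining. Base each call on several hypothallial cells, and never pool tissues. Where a break exposes no hypothallus, inspect epithallial and meristem side walls, leaving the shape unresolved if they are merely grainy.

Support for this targeting is qualitative, and labs do not all agree. Pilot it on an uncoated, sequenced piece, checking both that the tissues differ and that your settings resolve plates about 0.3–0.4 µm across.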